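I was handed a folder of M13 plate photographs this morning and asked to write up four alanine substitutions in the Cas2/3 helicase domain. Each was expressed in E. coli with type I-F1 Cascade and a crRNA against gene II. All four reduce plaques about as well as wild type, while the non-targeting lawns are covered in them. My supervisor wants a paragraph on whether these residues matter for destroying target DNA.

Plates like these can arise because Cascade suppresses M13 by itself, so even a dead Cas2/3 could look normal. My non-targeting control removes binding too and cannot expose that.

I'll transform the mutants, wild type and a strain lacking only Cas2/3 with a multicopy plasmid bearing the protospacer and PAM, and separately with a non-target plasmid. After plating with inducer and selection for every plasmid, I'll divide non-target by target colonies per microgram, in three independent experiments. Cascade partly blocks plasmids as well, so I can credit a mutant only with interference clearly above the Cascade-only value.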